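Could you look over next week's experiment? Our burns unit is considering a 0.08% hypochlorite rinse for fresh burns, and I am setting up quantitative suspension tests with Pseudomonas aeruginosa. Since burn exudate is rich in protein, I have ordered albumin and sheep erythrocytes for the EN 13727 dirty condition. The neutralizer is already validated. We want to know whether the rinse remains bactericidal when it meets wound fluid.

That load could understate killing by a couple of logs, probably because erythrocytes quench chlorine excessively. Low albumin alone errs the other way. Composition matters more than total protein, so mimic exudate's peptides.

Suspend your Pseudomonas in broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride (pH 7.2). Hold one volume with one of 3 g/L albumin for two minutes, add eight of rinse, and neutralize after 1, 5 and 15 minutes. Validation is limited, so compare with equally diluted acute exudate if you can.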